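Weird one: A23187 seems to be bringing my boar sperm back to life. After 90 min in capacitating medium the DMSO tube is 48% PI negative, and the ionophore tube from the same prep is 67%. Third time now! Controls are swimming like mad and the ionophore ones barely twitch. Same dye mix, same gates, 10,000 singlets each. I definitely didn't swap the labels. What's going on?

My bet is that live sperm are disappearing from your control's singlet gate. Motile boar sperm agglutinate head to head in capacitating medium, while dead ones tend to stay single. The ionophore stops them swimming, so clumps separate and more live cells get counted. Losing just over half the live cells would turn 67% into 48%, and stopping at 10,000 singlets hides the loss.

Score the control's total motility, which shouldn't exceed its viability. Put a drop from each tube under the microscope with PI and look for clusters of unstained, beating sperm in the control. Then run both tubes at time zero and 90 minutes with counting beads, or by volume. If I'm right, the control will lose live singlets per microlitre while its dead count changes little. Real death would give a matching rise in dead cells. Widening the gate won't fix it, because a clump still counts as one event.

If there are no clumps, the controls may be swimming up while dead cells settle where your pipette or probe samples. Compare the top and bottom of an undisturbed tube, and see whether mixing immediately before acquisition closes the gap. Live sperm also stick to plastic, so if counts stay low, try low-binding tubes and keep BSA or 0.1% PVA in the PI staining buffer.

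If there are clumps, stain and fix first, because fully dispersing them damages live membranes. Replace PI with a fixable viability dye for 30 minutes in PBS, fix in 2% paraformaldehyde and wash. Treat with 1% Triton X-100 for 10 minutes, wash and acquire in Accumax. This is a stallion protocol, so check that your boar clumps disperse and control viability roughly matches or exceeds motility.

If you must run live, capacitate one suspension at around 5 to 10 million per mL and, if your design allows, split it for just the last 15 to 30 minutes of ionophore or DMSO. Dilute both into warm BTS, whose EDTA should discourage further clumping, and pipette gently with a wide-bore tip. Avoid filtering, which removes the very cells you're missing.

If the clumps persist, score viability by microscopy, including cells in clusters, or estimate it from dead cells per microlitre against the starting total. Treat any acrosome results from these three runs cautiously too, since overrepresented dead sperm inflate the control's total reacted percentage, and the missing sperm may be the most capacitated ones.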